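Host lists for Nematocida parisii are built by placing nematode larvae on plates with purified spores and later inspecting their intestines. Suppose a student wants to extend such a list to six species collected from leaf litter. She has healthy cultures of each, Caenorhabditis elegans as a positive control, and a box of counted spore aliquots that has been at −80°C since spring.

Before calling any species uninfected, she must test it with spores that have never been frozen. Storage at −80°C can abolish infection of a barely susceptible host even while C. elegans still becomes infected, so that control cannot validate a negative. She should have larvae waiting, purify spores from live cultures, and plate equal doses on all species that same day. Only positives can be accepted from the old aliquots. The effect is sparsely documented, but she can check it by comparing one preparation before and after storage on her least susceptible confirmed host.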